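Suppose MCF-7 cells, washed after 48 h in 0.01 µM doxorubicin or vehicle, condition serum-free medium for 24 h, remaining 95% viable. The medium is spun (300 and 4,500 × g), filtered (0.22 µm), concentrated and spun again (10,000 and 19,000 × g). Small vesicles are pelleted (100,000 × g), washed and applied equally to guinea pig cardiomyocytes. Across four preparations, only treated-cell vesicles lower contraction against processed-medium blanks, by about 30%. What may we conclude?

Let's start with what differential centrifugation assumes. It was worked out on fluids such as medium from healthy cultures, and it sorts by sedimentation, so it relies on there being little vesicle-sized debris. Could doxorubicin break that assumption by making cells spill mitochondria, whose contents then depress contraction?

We would need substantial release, followed by escape from every clearing step. Our cells are washed and remain 95% viable, so there is little debris to begin with. Mitochondria, roughly half a micrometre or more across, should be removed by the filter and the 10,000 and 19,000 × g spins, along with larger fragments. Tiny fragments could pass, but are unlikely to dominate.

We might also wonder about drug carryover. However, we start at only 10 nM, then wash the cells and the pellet. Even allowing for cellular accumulation, we should deliver far less than the roughly micromolar levels that acutely impair myocytes.

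So we may conclude that low-dose doxorubicin makes MCF-7 cells release a small-vesicle fraction that lowers guinea pig cardiomyocyte contraction by about 30%, whereas an equal dose from vehicle-treated cells does not. Altered vesicles are the likeliest cause, although we have not identified the active component or shown an effect in a whole heart.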